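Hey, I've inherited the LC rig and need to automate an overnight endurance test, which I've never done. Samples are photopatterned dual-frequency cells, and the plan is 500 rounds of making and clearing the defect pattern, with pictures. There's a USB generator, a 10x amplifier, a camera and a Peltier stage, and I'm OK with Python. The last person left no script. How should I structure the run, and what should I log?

Write one loop that writes, waits at zero volts, takes a picture, erases, waits and takes another. Give each instrument a small wrapper, using PyVISA if supported, and put the settings in a config file.

Find working pulses by hand first. Typically, tens of kilohertz writes, so try 14 to 20 Vrms for five seconds, immediately after a low-frequency pulse if you want a square grid. Low frequency alone may erase incompletely, so sweep down through the crossover (where the field's aligning effect reverses), since fluctuations there break up the lines. For a 1.7 kHz crossover, try 5 to 1 kHz at 8 Vrms over 30 seconds, then hold until clear. Allow 25 seconds after writing and erasing, since defects can reappear, and budget about 14 hours. Hold the stage at 25 °C because the crossover is very temperature sensitive.

Check the amplifier output on a scope before connecting the cell. A generator expecting 50 Ω delivers double into a high impedance, and any DC offset gets amplified too. Fix the exposure and gain, and use an orange or red filter, because blue light can rewrite the alignment.

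Append a CSV row per image with cycle, time, state, voltage, frequency or sweep range, duration, measured temperature, filename and errors. Save lossless images immediately, including starting references, so you can score the uncleared area later. Every 50 rounds, wait five minutes after erasing to catch slow regrowth.

Switch the output off in a finally block, and abort on temperature excursions or repeated timeouts. Disable computer sleep and automatic updates, then watch 20 rounds, interrupting one deliberately, before you leave.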